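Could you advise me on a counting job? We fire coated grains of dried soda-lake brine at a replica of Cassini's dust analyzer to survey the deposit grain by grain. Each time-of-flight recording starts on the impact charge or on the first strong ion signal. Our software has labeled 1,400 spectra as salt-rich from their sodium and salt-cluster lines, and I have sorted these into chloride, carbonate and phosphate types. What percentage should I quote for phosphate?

When arriving Na⁺ starts a recording, that line goes unrecorded. Chloride and carbonate grains still qualify as salt-rich through their clusters, but phosphate grains can drop out, so dividing by 1,400 probably understates them.

Tabulate type against trigger mode. If phosphates concentrate in impact-triggered spectra, divide impact-triggered phosphates by impact-triggered salt-rich spectra. Where a third trigger on impact, expect the share to roughly triple. Keep the unrestricted figure as a low estimate.

This mechanism is unconfirmed, so crop complete spectra just after Na⁺ and see which types your software loses.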